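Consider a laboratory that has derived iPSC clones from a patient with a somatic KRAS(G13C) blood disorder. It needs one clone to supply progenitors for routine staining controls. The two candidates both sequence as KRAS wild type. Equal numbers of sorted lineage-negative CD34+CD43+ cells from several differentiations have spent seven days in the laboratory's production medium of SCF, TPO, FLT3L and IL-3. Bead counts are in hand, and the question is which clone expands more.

Compare the clones directly in the production medium, and choose the one that reliably gives more viable cells. The existing cultures are sufficient.

A single cocktail becomes misleading when the aim is to learn what mutant KRAS does to growth. Progenitors made from heterozygous G13C iPSCs cycle more and die less than wild type in SCF plus FLT3L, whereas their yield falls below wild type when IL-3 is supplied. Their survivors can carry extra BCL-xL even then, so that marker does not establish better survival of the population. This pattern has not been uniform across laboratories, and anyone comparing those genotypes should check it with and without IL-3.

Here, neither candidate carries the mutation. There is no mutant effect for IL-3 to reverse, and the cells were tested in the medium in which they will be used. The analysis follows the usual course.

1. Apply the same viable-cell and bead gates to every sample, so that gating does not favor either clone.
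2. Convert events to absolute numbers using cells = viable events × beads added / bead events. Scale up if only part of a well was sampled.
3. Divide each total by the number plated to obtain fold expansion.
4. Average replicate wells within each differentiation. Wells from one differentiation share a history and do not count as independent repeats.
5. Calculate the ratio between clones for each differentiation. Find the mean and confidence interval of the log ratios, then convert back to the original scale.
6. Select the clone with consistently greater expansion. If the data do not separate them, choose on practical grounds, such as ease of maintenance or the size of the frozen stock.

Record the medium and culture duration with the result, as for any expansion measurement.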